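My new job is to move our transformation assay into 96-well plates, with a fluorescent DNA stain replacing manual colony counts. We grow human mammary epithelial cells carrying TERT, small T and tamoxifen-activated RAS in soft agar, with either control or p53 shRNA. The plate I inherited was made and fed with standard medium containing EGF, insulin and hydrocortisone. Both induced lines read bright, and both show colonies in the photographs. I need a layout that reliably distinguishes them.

The photographs tell me that the control signal is real growth, so adjusting the reader's gain will not solve this. With those three supplements always present, these cells can form colonies even with p53 intact. The change most likely to help is three days without them at the start, while RAS is active. That should hold back the controls much more than the knockdown, possibly because deprivation engages p53.

1. I will expand both lines in complete medium without inducer, then wash them in supplement-free medium.
2. On day 0, I will seed equal numbers in 0.35% agar on a 0.6% base. The base, cell layer and overlay will all contain inducer and lack EGF, insulin and hydrocortisone.
3. I will keep the supplements out through days 1 and 2.
4. On day 3, I will feed inducer and all three supplements at their usual concentrations. The cells will see roughly feed concentration × feed volume ÷ total well volume, so 100 µL in a 200 µL total gives half strength. Every well needs identical volumes.
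5. I will refeed complete medium and fresh inducer every two to three days, then photograph and read at about three weeks, adjusting that endpoint if the small wells require it.

The pilot will also include both lines under continuous supplementation, plus uninduced and cell-free wells. In adherent cultures, I will confirm RAS induction without supplements and compare survival after withdrawal.

Three days is a working duration from one cell system, so I will keep whichever schedule gives sparse controls and abundant knockdown colonies. If controls stay bright, I will look for serum or pituitary extract and try a longer gap. If neither line grows, I will check viability and shorten it.

I will label the readout as p53-dependent growth in agar after transient supplement deprivation, since stress tolerance may contribute.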